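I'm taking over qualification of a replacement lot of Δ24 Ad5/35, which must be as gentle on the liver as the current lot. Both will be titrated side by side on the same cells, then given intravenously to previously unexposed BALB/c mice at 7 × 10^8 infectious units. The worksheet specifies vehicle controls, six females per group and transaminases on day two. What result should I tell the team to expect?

Most people would ask whether the two titres are comparable, but titrating side by side takes care of that.

The weak spot is that we match the lots on one property and then test them only when that property should matter. Anything else in a preparation that acts sooner, and whose effect fades, is free to differ unnoticed.

We match infectious units, and day two is when injury linked to viral gene expression would appear. Yet equal infectious doses can contain different numbers of capsids, and capsids are the likely cause of an earlier enzyme rise that goes with the death of Kupffer cells, the liver's macrophages. Ad5/35 itself normally spares those cells, but in this strain it can still raise ALT moderately at 12 hours, with enzymes back to normal by 48. So I'd tell the team that both lots may well resemble vehicle, even if the replacement is harsher during the first night. We'd be signing off an equivalence we hadn't tested.

I'll amend the worksheet to bleed every group at about 12 hours as well as at 48–72, since a lot can't be cleared on either alone. I want ALT, AST and LDH each time, and the particle dose written beside the infectious dose. I'll also watch the cages 10–30 minutes after injection for passing lethargy, prostration or bluish extremities.

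I shouldn't promise a quiet late sample. The early-only pattern has slender support, and other labs' experience is mixed. I'll first check the current lot against vehicle at 6, 12, 24, 48 and 72 hours, and choose our early and late acceptance times from that.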